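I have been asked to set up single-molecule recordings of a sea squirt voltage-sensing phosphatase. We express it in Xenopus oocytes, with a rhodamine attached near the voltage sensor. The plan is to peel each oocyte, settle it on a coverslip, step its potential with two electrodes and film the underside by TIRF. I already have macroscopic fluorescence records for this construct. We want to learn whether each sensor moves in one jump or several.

My first thought is to block the glass with albumin, but how will current reach the membrane I am filming? It has to pass through the saline under the cell, and bare membrane seals against clean glass. That patch could lag while my electrodes report a crisp step.

The charging time is roughly τ ≈ ρCa²/(6h). With resistivity ρ = 0.8 Ω·m, specific capacitance C = 0.01 F/m² and contact radius a = 200 µm, a gap h of 5 nm gives about 10 ms, whereas 50 nm gives about 1 ms. Folds lengthen both. Albumin adds only a few nanometres, so I need a hydrated, conductive cushion that fits within the roughly 100 nm evanescent field. High-molecular-weight polyethylenimine (PEI) works, although its positive charge would have put me off.

1. I will clean coverslips in piranha, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. That requires training, a hood, protective equipment, no nearby organics and an unsealed vessel.
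2. I will rinse them copiously and store them underwater, then dry one with nitrogen just before use and add a cured silicone chamber.
3. My saline will contain 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, at pH 7.4.
4. I will apply PEI (molecular weight about 750,000) in saline for 30 minutes at about 8.6 mg/mL, taking 200 mM to mean monomer units.
5. After extensive saline rinsing, I will keep the chamber filled and lower in an oocyte that I have shrunk hypertonically and peeled.

Neither cushion thickness nor submillisecond clamping is established, so I will time the underside's charging with di-8-ANEPPS on coated and bare glass. Unless it is several times faster than the sensor, I must adjust the coating or reduce the contact area. Single molecules must stay visible and average to my macroscopic records, and fast kinetics will need confirmation by cut-open fluorimetry.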